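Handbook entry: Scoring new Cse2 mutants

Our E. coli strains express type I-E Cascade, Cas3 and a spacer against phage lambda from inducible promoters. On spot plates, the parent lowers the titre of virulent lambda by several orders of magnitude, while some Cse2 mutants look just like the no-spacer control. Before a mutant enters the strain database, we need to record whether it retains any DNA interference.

1. Test plaque-negative mutants by plasmid transformation, because plaques can hide weak interference completely, however strongly the parent protects.
2. Induce mutant, parent and no-spacer cultures before making them competent, so that complexes await incoming DNA.
3. Electroporate three independent batches with empty, target and escape-mutant plasmids separately. The escape plasmid checks specificity and should transform like the empty one.
4. Calculate log10(empty/target) from colonies per microgram to cancel competence differences, then subtract the no-spacer value.
5. Record any reproducible, target-specific reduction as activity, since even a small one shows interference.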